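What does a viability stain actually tell you? After certain drugs, Leishmania parasites shut out the dye and look alive, yet their cultures mostly fail to grow back. We don't know why some lines recover and others don't. We do know that the stain tests only the membrane, and that meeting one condition for success leaves the others open.

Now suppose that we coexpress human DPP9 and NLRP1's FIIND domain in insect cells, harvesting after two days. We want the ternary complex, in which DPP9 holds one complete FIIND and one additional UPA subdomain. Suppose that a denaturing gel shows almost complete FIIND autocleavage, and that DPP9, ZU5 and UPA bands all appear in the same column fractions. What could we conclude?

Notice that we'd be inferring a finished state from its preconditions, and those can all be met while the last step fails. Our bands are the dye test, and a UPA free to enter DPP9's active site is the ability to grow. The gel would look the same if every UPA were still attached to its own ZU5. We could conclude cleavage and association, but claiming the ternary complex would go too far.

In fact, human FIIND can stay so firmly assembled after cleavage that it supplies too little free UPA, however efficient the cut. The remaining binary complex is weak, and SEC–MALS then shows bare DPP9 dimer at 190–200 kDa.

Laboratories don't all agree, so test your own preparation. Express UPA separately, with SUMO fused directly to residue 1213 so that cellular proteases uncover its native N-terminus. Compare preparations with and without it at 0.5–1 mg/ml, and claim the complex when you see a species near 250–265 kDa.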